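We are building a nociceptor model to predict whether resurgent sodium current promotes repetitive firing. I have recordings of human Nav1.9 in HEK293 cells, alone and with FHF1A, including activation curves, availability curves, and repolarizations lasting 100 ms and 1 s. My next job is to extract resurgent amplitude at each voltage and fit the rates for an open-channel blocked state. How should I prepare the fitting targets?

Each repolarization trace is the sum of three currents. Channels still open produce an immediate tail. Relief of FHF block is thought to produce the resurgent hump, which peaks near 2 ms and decays. A third current grows over tens of milliseconds and persists, with or without FHF, probably because channels recover from inactivation and reopen.

Only the hump should set your resurgent target. Whole-step maxima could force the blocked state to explain sustained current, distorting its predicted effect on firing. Subtracting the final current would make the target too small.

Overlay normalized traces, and fix an early interval after the FHF-free tails have largely decayed but before the slow rise. At each voltage, express its largest leak-subtracted inward current as a percentage of the transient peak near −30 mV. Measure simulated traces over the identical interval, since it may miss the true peak.

Make the current at 1 s a separate target. Its identity as window current is inferred, so compare its voltage dependence with activation(V) × availability(V) × (V − Erev), using curves from the matching condition. Recheck the kinetics before extrapolating to body temperature.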